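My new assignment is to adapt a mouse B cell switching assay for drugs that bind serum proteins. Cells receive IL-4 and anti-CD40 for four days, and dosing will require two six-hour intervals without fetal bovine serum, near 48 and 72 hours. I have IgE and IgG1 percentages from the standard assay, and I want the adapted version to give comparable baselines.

What leaves with the serum besides protein? Glucocorticoids do, and they act directly on B cells to promote IgE switching. I should expect these short intervals to cost me IgE even with both stimuli present. IgG1 hardly responds, so it cannot tell me whether the adaptation works.

I can put the activity back with corticosterone or dexamethasone during each interval, beginning at 100 ng/mL, then wash and return to serum. B-27 would also work, but its albumin might bind the drugs.

The best dose is not established, so I need a calibration. From each mouse I will set up continuous serum, unsupplemented intervals and intervals at several steroid doses, all with the same washes and solvent. Using IgE-positive percentages, I will calculate (supplemented − unsupplemented)/(continuous serum − unsupplemented). I want a value near one, since extra steroid can lift IgE beyond my old baseline.

That dose then goes into drug and vehicle wells alike. If a drug lowers IgE, I will include steroid-free wells to ask whether it blocks the steroid's contribution.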